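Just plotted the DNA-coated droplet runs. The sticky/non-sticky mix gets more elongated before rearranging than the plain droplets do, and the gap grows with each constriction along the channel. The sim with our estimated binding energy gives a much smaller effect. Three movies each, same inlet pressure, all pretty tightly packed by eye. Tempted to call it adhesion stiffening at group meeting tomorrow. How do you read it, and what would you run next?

Adhesion is plausible, but I'd first suspect a difference in packing fraction. In dense packings, a few percent changes deformation considerably, and you can't judge that by eye. I'd check these in order:

- The sticky mix may be denser, or compact at each constriction, which would explain the growing gap. Measure local area fraction in your existing movies and plot elongation against it. If both samples fall on one curve, packing explains the difference.
- Equal pressure doesn't guarantee equal speed. Track velocities and compare at matched speed and droplet size.
- Binding may exceed your estimate, or strengthen as DNA accumulates in contacts. Check whether older contacts stretch further, and rerun the simulation with measured packing before adjusting the energy. If it swaps neighbours only when the junctions at a contact's ends touch, check that cutoff against contact lengths and elongation at rearrangement in your plain droplet movies, since contacts can collapse earlier even without adhesion.

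Next I'd run the same DNA-coated batch with binding on and off, using a blocking strand or non-complementary DNA, at matched salt, packing and speed. Plain droplets may have a different surface tension, so they're an imperfect control. Aim for three independent preparations, alternating the running order.

For tomorrow, make the area fraction plot, treating each movie as one replicate, and call it "greater elongation before rearrangement in the adhesive mix". If the gap survives the controls, you can say adhesion delays rearrangement. Claiming stiffening would take a stress measurement.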